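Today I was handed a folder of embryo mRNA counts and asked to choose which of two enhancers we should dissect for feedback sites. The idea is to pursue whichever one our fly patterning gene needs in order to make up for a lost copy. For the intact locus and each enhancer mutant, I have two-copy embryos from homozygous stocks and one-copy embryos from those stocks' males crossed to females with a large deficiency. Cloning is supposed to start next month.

Before choosing, I need the crosses reversed, with deficiency males mated to females from each homozygous stock. Each one-copy group will then share its controls' maternal genotype. At present, all my one-copy embryos come from mothers short of many genes, and their eggs could raise transcription of our gene even though it is zygotic.

It is tempting to think that a consistent direction protects me. It helps with ranking, but I need to know whether compensation disappears. A mutant that has lost all feedback could still appear to recover something, and I would dismiss the very enhancer we want.

I'll run both directions together for all three genotypes. For each, I'll calculate R as the one-copy mean over the two-copy mean, with recovery equal to 2R − 1. Bootstrapping embryos will give intervals on the ratios and the gap between directions. I can't borrow a correction, since the evidence for this effect is narrow.

I'll report both sets and recommend the enhancer whose removal brings the paternal ratio to about 0.5, provided the intact locus sits clearly higher.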